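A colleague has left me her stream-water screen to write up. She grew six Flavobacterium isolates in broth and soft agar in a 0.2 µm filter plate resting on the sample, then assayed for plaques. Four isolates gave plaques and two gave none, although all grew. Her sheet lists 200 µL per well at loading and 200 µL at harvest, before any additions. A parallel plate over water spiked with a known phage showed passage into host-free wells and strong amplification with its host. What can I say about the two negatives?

My first question with this arrangement is whether the wells kept their liquid. Loosely covered wells can shrink despite touching the sample, and then broth gives less phage and soft agar may give none. If that had happened, I would want a repeat with adhesive PCR film pressed onto every rim before interpreting a blank lawn.

Her sheet answers the question, because the harvest volumes match the loading volumes. Whatever cover she used held the liquid in, so that explanation does not apply. The hosts also grew, and the spiked plate shows that phages could enter and multiply in her setup. I have no reason to order a repeat with a different cover.

I will report the screen at face value. Four isolates yielded plaques, and no plaque-forming phages were detected for the other two in this sample under these conditions. As with any enrichment, that does not prove that the stream has none. Next I will pick and purify plaques from the positives and suggest another sampling site for the remaining pair.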